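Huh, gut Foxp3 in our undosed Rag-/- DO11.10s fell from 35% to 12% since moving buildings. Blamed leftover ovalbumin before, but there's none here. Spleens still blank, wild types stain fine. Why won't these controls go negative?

My best bet is that they're real Tregs. These mice make essentially none in the thymus, but their T cells can convert in the gut without ovalbumin, probably on cross-reactive food or microbial antigens. Gut percentages can exceed wild type while spleens stay nearly blank, and new chow or flora could explain your drop. This isn't seen in every colony, so check yours.

Start by backgating your existing files from both buildings and comparing event counts. Real Tregs sit with the small lymphocytes, whereas high side scatter or a diagonal against an empty channel indicates an artifact.

I'd consider the causes in this order:

1. The cells are converting in the gut. Confirm they're KJ1-26+ and absent from the thymus, since Helios and Neuropilin-1 won't settle origin. Ask whether the chow changed, and check for egg in chow, treats or supplements, and for shared gavage equipment. Enrichment in small intestine suggests food, while colon suggests flora. Compare regular chow with a purified casein or amino acid diet, and separately antibiotics, for about four weeks. Ideally start diets before weaning, since existing Tregs can persist, and expect a reduction rather than zero.

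2. Other cells are contaminating the gate. These guts hold few CD4 cells, so autofluorescent or antibody-binding eosinophils and macrophages can dominate. Use Fc block, a fixable viability dye and a dump channel for Siglec-F, CD11b and EpCAM, then gate CD45+ CD3+ CD4+ KJ1-26+ singlets. Block with 2% rat serum after permeabilising, and move Foxp3 off FITC, which eosinophils bind. Run the FMO and isotype on these mice's gut cells, pooling if necessary.

3. The mice aren't all Rag deficient, allowing endogenous TCRs to recognise flora. Blank spleens make this unlikely, but a CD19/IgM stain checks it cheaply. Regenotype the breeders if you find mature B cells.

Next run, include thymus, mesenteric nodes and an ovalbumin-fed positive control, and report Foxp3+ cells per gut using counting beads. Twelve percent of 50 events is only six dots.

If it remains ambiguous, sort unfixed CD4+ KJ1-26+ cells from pooled guts for Foxp3 qPCR alongside fed controls. Should the signal prove real, use undosed littermates on the same diet as your baseline for each tissue, or transfer naive Foxp3-negative splenic cells into congenically marked BALB/c hosts for a clean start.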